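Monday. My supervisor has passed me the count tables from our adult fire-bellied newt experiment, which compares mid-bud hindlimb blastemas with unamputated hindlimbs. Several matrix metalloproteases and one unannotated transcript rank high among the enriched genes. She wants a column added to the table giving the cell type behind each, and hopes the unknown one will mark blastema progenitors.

My instinct is to choose among mesenchyme, epidermis, endothelium and leukocytes, but that omits most of the blood. Newt erythrocytes are nucleated, express metalloproteases as well as TGFβ1 and BMP2, and form clumps in distal blastema vessels. Our hoped-for progenitor marker could belong to them and rank just as high. Labs disagree on this, and the evidence covers one species, so I'll find out at the bench.

First I need RT-qPCR on blood, blastema and intact limb. Anything present in blood gets retested in purified erythrocytes. I'll wash cells on a 15 µm mesh, spin those retained through 30% Ficoll at 100 g for 20 minutes, and examine a smear for leukocytes. Minus-RT wells will expose genomic DNA.

What really fills the column is in situ hybridization at mid-bud, with erythrocytes and vessel walls identified and autofluorescence controls alongside. A nucleated cluster could easily pass for progenitors unless I look for the vessel around it.

Today each row gets "whole-tissue enrichment; resident cells or accumulated erythrocytes."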